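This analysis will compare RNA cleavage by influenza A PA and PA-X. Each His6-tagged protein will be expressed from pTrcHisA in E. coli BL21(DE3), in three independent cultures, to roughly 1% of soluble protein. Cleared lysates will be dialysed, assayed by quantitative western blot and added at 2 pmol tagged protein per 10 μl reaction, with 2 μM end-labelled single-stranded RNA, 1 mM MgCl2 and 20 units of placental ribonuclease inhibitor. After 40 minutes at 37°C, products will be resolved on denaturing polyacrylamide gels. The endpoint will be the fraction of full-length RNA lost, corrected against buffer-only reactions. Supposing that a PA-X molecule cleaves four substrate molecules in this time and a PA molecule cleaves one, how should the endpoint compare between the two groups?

The endpoint is unlikely to show the fourfold advantage of PA-X. Both groups will probably lose most or all of their full-length RNA, and any difference could favour PA.

Each reaction contains 20 pmol of RNA, so the tagged proteins alone would remove 8 pmol (40%) for PA-X and 2 pmol (10%) for PA. However, each arrives with about a hundred times its mass of E. coli protein, including RNase I and magnesium-dependent exonucleases. Dialysis retains these enzymes, and placental inhibitor, which targets the RNase A family, does not block them. Micrograms of lysate should degrade this much single-stranded RNA extensively in 40 minutes at 37°C. Buffer-only reactions contain no host enzymes and will not correct for that loss.

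The background also differs between groups. PA is roughly 83 kDa and PA-X roughly 29 kDa, so supplying 2 pmol takes about 17 μg of lysate protein for PA and 6 μg for PA-X. The PA reactions therefore receive nearly three times as much host nuclease, a bias that all three cultures will reproduce.

RNA loss in these lysates will consequently not be read as viral enzyme activity. Both proteins will instead be purified by nickel affinity and a second chromatography step, then compared at equal molarity over a time course. Identically purified inactive variants, such as D108A, and an empty-vector preparation will show whether the remaining background is low enough to resolve 40% from 10%.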